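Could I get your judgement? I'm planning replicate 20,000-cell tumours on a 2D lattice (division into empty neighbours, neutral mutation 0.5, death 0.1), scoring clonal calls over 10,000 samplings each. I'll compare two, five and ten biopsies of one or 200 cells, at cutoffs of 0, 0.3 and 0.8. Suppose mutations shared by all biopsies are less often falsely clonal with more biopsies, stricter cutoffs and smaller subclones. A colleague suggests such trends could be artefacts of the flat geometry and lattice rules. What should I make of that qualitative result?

A subclonal mutation is falsely called clonal only if it passes the cutoff in every biopsy. For independently placed single-cell biopsies, a mutation in a fraction f of cells does that with probability about f to the power n. At f = 0.5, that's 25% for two biopsies, roughly 3% for five and 0.1% for ten, and smaller subclones fall away faster still. Raising the cutoff on the fraction of mutant cells can only remove false calls, since truly clonal mutations are in every cell. That helps with the 200-cell biopsies and does nothing for single cells, where a mutation is simply present or absent.

Now, could the lattice be creating those trends? Some step in that argument would have to depend on flatness or the division rule, and none does. Geometry affects subclone sizes and how mixed each biopsy is, so it will shift the error rates and the number of biopsies needed for a given accuracy. The directions follow from the sampling itself and would hold in three dimensions too. I'd trust your qualitative result.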